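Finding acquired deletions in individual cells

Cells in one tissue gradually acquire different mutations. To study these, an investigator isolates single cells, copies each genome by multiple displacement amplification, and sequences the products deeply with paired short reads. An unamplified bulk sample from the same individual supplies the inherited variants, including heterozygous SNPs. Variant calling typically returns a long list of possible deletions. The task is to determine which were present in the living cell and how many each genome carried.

Reads from a real deletion sometimes look like reference because the aligner misplaces or wrongly clips them. Linkage to a nearby SNP exposes amplification chimeras, which leave intact copies of the same haplotype, but demanding perfect linkage sacrifices roughly three true deletions in ten. The remedy is to tolerate one discrepant read and control errors cell by cell.

1. Assemble a consensus of the clipped sequence at each breakpoint. Count as support any read matching it above 70% identity that is clipped within 3 bp, or unclipped but mismatching the reference. Add flanking pairs with inserts over three standard deviations above the mean.

2. Require two supporting reads, and assign the deletion to the better-supported SNP allele. At every linked SNP, allow at most one non-supporting read on that haplotype and no supporting reads on the other.

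3. Reject candidates with over 40% inverted supporting pairs, or with internal heterozygous SNPs averaging over 10% minor allele fraction.

4. Remove events found in bulk or lacking informative bulk coverage.

5. For each cell, calculate T(c), the candidates with c supporting reads divided by the positions with c phaseable reads. Assuming real events are independent of depth while errors decay, fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Keep candidates reaching the lowest threshold at which ΣE/ΣT, summed from there upward, is below 0.1. Exclude cells with failed fits or no decay.

6. Scale k1 to the genome for burden, since only about a quarter is phaseable.

Verify the tolerance by recovering known, phaseable germline heterozygous deletions with zero and one violation allowed, repeating whenever depth or chemistry changes. Where possible, assess precision in unamplified DNA from a related clone. Evidence mainly covers deletions under 100 bp at about 45×, so treat kilobase calls as provisional and look for internal loss of depth and heterozygosity. The linkage test does not suit bulk mosaicism.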